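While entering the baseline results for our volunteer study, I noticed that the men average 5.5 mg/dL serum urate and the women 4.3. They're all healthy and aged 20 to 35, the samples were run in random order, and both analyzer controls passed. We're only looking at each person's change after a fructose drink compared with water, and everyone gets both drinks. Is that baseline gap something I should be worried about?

No, that gap is normal. Young men typically run about 1 to 1.5 mg/dL above premenopausal women, largely because estrogen promotes renal urate excretion, and both your averages are ordinary healthy values.

Since everyone gets both drinks, each person is their own control, and the gap won't bias the comparison. Carry on entering the data, and use each visit's own pre-drink baseline when comparing the fructose and water responses.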